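A quick look at inflamed mouse skin would put every late-arriving, mononuclear cell with macrophage markers down as a macrophage. Yet cells carrying the neutrophil marker Ly6G, probably of another lineage, can meet that whole description, so the macrophage count comes out too high.

In brain slices, an oligodendrocyte may be called mature because of its electrical behavior and the marker CC1. Younger cells have both before making any myelin. In each case, the identifying rule admits more than its name promises.

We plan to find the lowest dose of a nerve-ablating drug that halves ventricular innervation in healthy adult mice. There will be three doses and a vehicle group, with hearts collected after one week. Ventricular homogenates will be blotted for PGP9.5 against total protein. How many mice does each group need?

Sample size depends on the expected signal change, and ours assumes that one marker has one source. Additional sources dilute any change. Cardiomyocytes are our Ly6G cells or immature oligodendrocytes: they also make PGP9.5 (UCHL1), supplying roughly three-quarters of it in healthy mouse myocardium, on limited evidence. Halving the nerves would lower the band by about 15% at most, making an effective dose look inadequate.

No group size turns this blot into a measure of innervation. Size the experiment on sections instead.

1. Co-stain pilot sections for PGP9.5, cardiac troponin T and the sympathetic marker tyrosine hydroxylase.
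2. In matched regions, divide fiber area outside myocytes by myocardial area.
3. Average per heart, and calculate group size from the variation between hearts.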